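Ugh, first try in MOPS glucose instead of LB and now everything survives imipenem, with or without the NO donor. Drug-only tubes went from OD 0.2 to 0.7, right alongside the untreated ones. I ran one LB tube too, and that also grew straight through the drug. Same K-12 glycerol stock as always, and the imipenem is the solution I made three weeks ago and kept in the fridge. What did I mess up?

Your imipenem has almost certainly gone off. It hydrolyses in solution, and three weeks in the fridge is far too long. Growth in the LB tube too points to the drug, so there's no reason to blame the MOPS.

Make a fresh stock from powder on the day, at 1 to 2 mg/mL in water or MOPS buffer near pH 7, and keep it on ice. For storage, use single-use aliquots at -80°C.

Compare old and fresh stocks in both media. Fresh drug should stop the OD rising within an hour or two. If it doesn't, try new powder and a fresh streak. Measure the MIC in MOPS glucose before repeating, as it may differ from LB. This run tells you nothing about NO protection either way.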